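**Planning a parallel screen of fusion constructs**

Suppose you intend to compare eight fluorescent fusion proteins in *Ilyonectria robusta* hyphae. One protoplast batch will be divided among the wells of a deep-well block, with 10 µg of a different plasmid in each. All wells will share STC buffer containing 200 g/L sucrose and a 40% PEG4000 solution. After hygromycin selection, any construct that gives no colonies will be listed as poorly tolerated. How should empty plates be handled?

Listing those constructs as poorly tolerated would blame the plasmids for a failure that this buffer produces anyway. In *I. robusta*, 200 g/L sucrose or sorbitol gives few or no transformants, whereas mannitol gives about 10–40 per 10 µg.

**Remedy:** Make STC with 200 g mannitol, 7.352 g CaCl₂·2H₂O and 50 mL of 1 M Tris-Cl (pH 8.0) per litre. Suspend the cells in it, prepare the PEG4000 in it, and recover in medium with 220 g/L mannitol. Keep PEG at 40%, as 20% and 60% fail almost completely with all three sugars.

**Explanations:** Sorbitol fails at the same nominal molarity as mannitol, which makes the identity of the sugar a likelier reason for that gap than osmotic strength. Mannitol could be protecting cells during PEG exposure, or gaining from a match with the recovery medium, or partly crystallizing in the cold to useful effect. Sucrose may simply be too dilute, at about half the molarity.

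**Action:** Run the block in mannitol with empty-vector and no-DNA wells, and question a construct only when the empty vector succeeds.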